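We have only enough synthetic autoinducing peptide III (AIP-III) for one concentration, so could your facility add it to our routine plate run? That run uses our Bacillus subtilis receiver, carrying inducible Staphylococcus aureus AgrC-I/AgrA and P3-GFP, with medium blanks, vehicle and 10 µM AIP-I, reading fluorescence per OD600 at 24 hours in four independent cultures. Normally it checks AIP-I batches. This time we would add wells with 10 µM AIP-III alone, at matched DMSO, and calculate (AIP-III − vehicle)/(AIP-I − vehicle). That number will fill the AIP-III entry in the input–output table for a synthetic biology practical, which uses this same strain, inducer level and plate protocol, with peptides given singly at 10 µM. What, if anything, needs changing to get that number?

My first thought is that AIP-III is usually an antagonist of AgrC-I, so adding it alone could give nothing above vehicle, and you couldn't tell blocking from inactivity. But the students will also add peptides singly, so zero would be a correct entry. If this engineered receiver responds instead, the same wells will show that.

What about having only one concentration? These receptors typically respond in the nanomolar range, so 10 µM is probably a hundredfold or more above what AIP-I needs. With plenty of receptor and a saturated promoter, even a weak agonist could look strong. Over 24 hours, the two thiolactones might also decay at different rates while GFP lingers. Either effect would matter for a claim about potency, but the practical uses the same dose, strain, inducer level and timing, so both belong in the number you want.

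Could the arithmetic mislead us? A small denominator would make the ratio unstable, but the gap between AIP-I and vehicle is what this run routinely relies on to check batches, and four independent cultures will show the spread. Subtracting vehicle removes basal P3 activity, the blanks cover the medium, and DMSO is matched. The peptide amounts to only about 8 µg/mL, negligible as food beside the milligrams per millilitre in growth medium. Any other effect on growth, and so on fluorescence per OD600, should recur on the students' plates too.

So you would be measuring the response under exactly the conditions the table describes, and nothing needs changing. Add the 10 µM AIP-III wells and calculate the ratio as planned.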